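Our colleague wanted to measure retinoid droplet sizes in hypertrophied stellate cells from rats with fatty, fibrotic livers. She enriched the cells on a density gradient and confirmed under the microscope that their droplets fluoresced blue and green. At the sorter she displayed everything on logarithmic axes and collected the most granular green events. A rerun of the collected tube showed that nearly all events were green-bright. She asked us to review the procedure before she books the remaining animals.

Among green-autofluorescent hypertrophied stellate cells, those with the highest side scatter mostly emerge from the sorter opaque, with fluorescence spread through the cytoplasm and no discrete droplets. They remain green, so her rerun cannot distinguish them from the cells she needs. Her gate should have a side-scatter ceiling. This advice comes from one mouse diet model and one sorter and is untested in rats, so she should confirm it as follows.

1. Use a 100 µm nozzle at about 25 psi. Remove debris on logarithmic forward and side scatter, then exclude doublets. A SYTO16-stained aliquot will locate the cells if the cloud is unclear.
2. Plot linear side scatter against logarithmic green fluorescence, using 488 nm excitation and about 513/26 emission. Her logarithmic scatter axis squeezes the bands together. Preferably read scatter from the 561 nm laser, avoiding any contribution from droplet fluorescence excited at 488 nm.
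3. Place the green floor above both healthy-liver cells and the dim population.
4. Split the bright cloud into medium and high scatter bands, and test-sort each.
5. Classify 100–200 cells per band as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by all cells counted.
6. Set the ceiling where opaque cells start to dominate, and collect the medium band. Try lowering the ceiling if too many remain, and do not borrow channel values from another instrument.
7. For N intact cells, sort at least N/(f × r) events, where r is her measured recovery. Only about half are likely to be intact, with wide variation, so she should budget two to three times N before handling losses.

She should then recheck the collected cells and measure only visibly intact ones that same day, because the opaque share grows in culture. The opaque cells look damaged, but whether they are dead or were harmed by sorting is unproven.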